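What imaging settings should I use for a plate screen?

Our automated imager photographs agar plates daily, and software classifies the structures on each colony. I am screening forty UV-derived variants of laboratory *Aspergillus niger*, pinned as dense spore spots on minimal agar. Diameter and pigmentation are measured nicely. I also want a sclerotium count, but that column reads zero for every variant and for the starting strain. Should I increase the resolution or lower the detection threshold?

The usual move is to tune detection on the existing growth plates, but no camera can count structures that never formed. Laboratory *A. niger* makes essentially no sclerotia on ordinary media, so lowering the threshold will mostly add false detections.

Give this trait its own plates. Use malt extract agar with 10 mL Triton X-100 per litre (1% v/v), which induces sclerotia. Simply supplementing your minimal agar will fail, as will using complete medium. Replace pinning with about 25 conidia spread per 9 cm plate, one strain per plate, and incubate at 30°C. Keep lighting and imaging exposure the same for all strains.

Image on days 6 and 14, and check the software against stereomicroscope counts at colony margins. Calculate sclerotia per well-separated colony. Record colony size on Triton as well, since a detergent-sensitive variant can masquerade as a developmental hit.

Put the starting strain in every batch, and confirm hits over about three independent runs. Estimate normal variation from that strain, because there are no dependable benchmark counts. Keep your routine growth measurements on detergent-free plates.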